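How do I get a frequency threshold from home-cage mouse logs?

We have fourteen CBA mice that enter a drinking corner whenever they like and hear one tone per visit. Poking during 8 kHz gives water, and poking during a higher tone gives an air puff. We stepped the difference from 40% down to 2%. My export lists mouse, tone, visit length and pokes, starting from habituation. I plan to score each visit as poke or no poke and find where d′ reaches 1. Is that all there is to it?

Plot the habituation visit lengths first, and look for a spike of very short visits without pokes. Those mice were probably just darting through. Your plan credits them with withholding to either tone, which raises false alarms, flattens d′ and overestimates the threshold.

Before looking at d′, pick a duration that encloses the spike and almost no pokes. Discard everything shorter, using the same limit for both tones and both responses. Longer pokeless visits stay in. Skip this if you see no separate spike.

Then take (pokeless visits + 0.5)/(visits + 1) per mouse and frequency step. That is H for the punished tone and F for 8 kHz on matching days. In a spreadsheet, d′ is NORM.S.INV(H) − NORM.S.INV(F).

Show the crossing at 1 both with and without the discarded visits, and see whether slightly different limits move it. How much filtering changes thresholds is not well established. It can also remove mice that heard the punished tone and fled, so compare the fraction discarded per tone. You want F to fall while H largely holds.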